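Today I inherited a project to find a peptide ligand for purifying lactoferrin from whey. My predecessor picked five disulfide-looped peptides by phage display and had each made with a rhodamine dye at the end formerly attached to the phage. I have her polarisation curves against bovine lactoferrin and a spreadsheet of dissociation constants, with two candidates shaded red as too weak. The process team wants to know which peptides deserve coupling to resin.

Before rejecting anything, I must measure the peptides with no dye on them. Surviving as a phage fusion does not show that a terminus accepts rhodamine, which might obstruct binding or alter the loop. Label penalties can reach about a hundredfold, although there is little evidence on how often that happens.

I can use an existing conjugate as a tracer, add enough lactoferrin to bind 50–80% of it, and titrate in each plain peptide. That much protein makes the simple IC50 correction unreliable, so I will fit the full competitive equilibrium using the tracer's own Kd. Any peptide that fails to compete goes to surface plasmon resonance, since it may bind elsewhere. So do any whose values crowd near the protein concentration.

With all five measured unlabelled, I need not compare dye positions to rank them. The red entries get deleted only if the plain peptides are weak as well. The resin linker will be another new attachment, so I will recheck binding once it is on.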